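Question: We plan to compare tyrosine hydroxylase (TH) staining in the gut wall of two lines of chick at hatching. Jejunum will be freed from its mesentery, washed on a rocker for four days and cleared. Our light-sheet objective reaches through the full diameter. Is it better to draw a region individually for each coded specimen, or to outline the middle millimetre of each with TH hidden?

Best answer: Most people would fear that individual regions invite favouritism, but your coding keeps you from knowing which line you would be favouring.

Consider instead that your specimens face pulling and days of moving liquid, with no inspection afterwards. Such forces can undo a weak attachment, and the instrument then reports on whatever remains. In skin permeation tests, a loosely weighted microneedle patch can lift out under its liquid reservoir, and the drug gets blamed for failing to cross.

In gut, the part that lifts is the outer muscle, together with the myenteric plexus. Neonatal mouse intestine can lose both while looking whole by eye and nearly whole in micrographs. If chick does so too, total signal will drop and you could mistake damage for an inherited difference.

Draw the regions individually, and let a 3D surface reconstruction of autofluorescence and TH settle whether chick peels. Examine every side for exposed submucosa, confirm doubtful patches in slices, and accept only stretches where both myenteric and submucosal plexuses are complete. Keep TH displayed, because hiding it can leave intensely bright mesenteric axon bundles inside your outline. Remove those by their course from outside the wall, exclude mucosa and lumen, and divide summed TH by the remaining volume.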